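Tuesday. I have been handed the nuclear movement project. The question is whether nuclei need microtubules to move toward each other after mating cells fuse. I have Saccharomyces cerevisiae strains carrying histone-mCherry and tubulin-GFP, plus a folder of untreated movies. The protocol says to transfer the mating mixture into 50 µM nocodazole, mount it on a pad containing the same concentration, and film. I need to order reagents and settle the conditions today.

Movement under a drug only argues against a role for microtubules if the microtubules are actually gone, since any survivors can still do the work. That becomes a real worry when a yeast dose is borrowed for a filamentous fungus and filming starts within minutes. Podospora anserina can keep bundles at 175 µM and needs around 350 µM to lose them immediately. For such a fungus, I would make a 33 mM stock and titrate into the hundreds of micromolar against fluorescent tubulin. Even that requirement is thinly documented, with mixed results across labs, so I would check it in the cells concerned.

My cells are Saccharomyces, though. About 50 µM is the established dose for this very organism, so I am borrowing nothing and have no reason to raise it sevenfold.

I will follow the protocol, dilute the drug fresh and give controls the same amount of DMSO. The GFP channel will show microtubule loss as part of the normal recording. Then I will compare how often nuclei come together in treated and control zygotes.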